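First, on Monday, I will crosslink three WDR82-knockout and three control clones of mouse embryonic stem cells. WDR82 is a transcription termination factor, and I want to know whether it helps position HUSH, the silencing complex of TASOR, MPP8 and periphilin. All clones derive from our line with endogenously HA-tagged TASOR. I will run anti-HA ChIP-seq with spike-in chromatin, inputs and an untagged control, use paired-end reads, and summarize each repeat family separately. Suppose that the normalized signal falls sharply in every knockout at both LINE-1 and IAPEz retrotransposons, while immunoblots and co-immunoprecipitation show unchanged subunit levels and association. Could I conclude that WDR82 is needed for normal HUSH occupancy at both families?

Repeats make read assignment my first concern. LINE-1 occupies nearly a fifth of the mouse genome and IAPEz a few tenths of a percent, so thirty million read pairs would give millions of fragments from the former and around a hundred thousand from the latter, even without enrichment. Counting error is then below one percent. Many pairs will not identify an individual copy, but they can still identify its family, which is the level of the claim. Separate summaries also stop LINE-1 from swamping IAPEz.

Could a technical difference mimic a sharp fall? A global loss of binding can be distorted by scaling to library size, but spike-in chromatin addresses that. Pipetting or cell-counting errors of ten or twenty percent would not create a severalfold drop consistently across three knockouts. Inputs account for differences in repeat copy number and chromatin recovery, while the untagged control shows how much signal is antibody background. Every clone carries the same endogenous tag, so detection is comparable.

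Clonal drift is another possibility, since embryonic stem cells vary in repeat activity. Yet an unrelated change would have to arise in all three knockouts and spare all three controls from the same parent. Even using ranks alone, complete separation in the predicted direction happens by chance only once in twenty, and a large, consistent drop is more persuasive than that.

I also wonder whether there could simply be less complex available to bind. A severalfold loss of protein or assembly should show in the immunoblots and co-immunoprecipitation, and both are unchanged, making TASOR a reasonable reporter for HUSH. WDR82 might act through altered transcription or termination, because HUSH targeting depends on nascent RNA. That would explain the requirement without contradicting it, as the proposed conclusion makes no claim of direct recruitment.

Yes, given those results, I would be confident concluding that WDR82 is needed for normal HUSH occupancy at both families in these cells. Monday's experiment can proceed as designed.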